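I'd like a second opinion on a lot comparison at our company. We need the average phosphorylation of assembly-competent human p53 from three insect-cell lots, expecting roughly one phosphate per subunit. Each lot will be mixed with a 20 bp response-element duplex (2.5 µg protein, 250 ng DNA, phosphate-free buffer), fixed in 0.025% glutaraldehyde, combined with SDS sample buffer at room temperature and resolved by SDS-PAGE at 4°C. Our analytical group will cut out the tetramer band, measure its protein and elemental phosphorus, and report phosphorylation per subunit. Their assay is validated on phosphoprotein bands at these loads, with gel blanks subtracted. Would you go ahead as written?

What could put phosphorus in that band besides phosphorylation? The buffer is phosphate-free, and blanks cover the gel. Glutaraldehyde contains none. Sensitivity is validated at these loads. That leaves the duplex, which has phosphorus all along its backbone.

Is there enough to matter? I get about 57 pmol of p53 subunits, or 14 pmol of tetramer. The DNA comes to about 20 pmol, enough to occupy every tetramer. Each duplex carries about 38 phosphates. Full occupancy would add nine or ten per subunit, against an expected signal of one. Retention on just a tenth of the tetramers would double the result.

Wouldn't SDS remove it? Free duplex should run far ahead, and glutaraldehyde links proteins much better than it links double-stranded DNA. But fixation also braces the subunits around their bound DNA. The sample is never heated, and the gel runs cold. Those conditions could let some complexes survive without any covalent bond to the duplex. I cannot predict the fraction, but removal would have to be nearly complete.

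Would the existing checks notice? I don't think so. Blank gel contains no complex, and ordinary phosphoprotein standards carry no DNA. An extra 12 kDa is easy to miss in a broad crosslinked tetramer band. Elemental analysis cannot tell the two sources apart. A lot that binds DNA better could simply look more phosphorylated.

Is the duplex needed? Not for assembly. p53 forms tetramers through its own oligomerization domain, and glutaraldehyde can capture them without DNA.

I would not go ahead as written. I see a substantial risk of inflated values and false lot differences. I would omit the duplex and keep the rest, first confirming on one lot that the tetramer band still provides enough material for the assay.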